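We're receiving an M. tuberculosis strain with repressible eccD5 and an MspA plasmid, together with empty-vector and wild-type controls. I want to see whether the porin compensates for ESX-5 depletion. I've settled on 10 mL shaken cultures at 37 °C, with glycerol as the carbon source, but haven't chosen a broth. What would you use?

Choose with care whenever you widen access to a cell that is already compromised, since routine supplements can become overdoses. MspA probably admits more metal than your conditional strain can manage. In standard 7H9 it can lag even unrepressed, although wild type with the porin looks fine, and you would underestimate compensation.

Leave out zinc as well as copper, because each is inhibitory at the standard dose. Per litre, use 2.5 g Na₂HPO₄, 1 g KH₂PO₄, 0.5 g each of monosodium glutamate and ammonium sulfate, 50 mg MgSO₄·7H₂O, 1 mg pyridoxine hydrochloride, and 0.5 mg each of biotin and CaCl₂. Add 0.5% glycerol and 0.01% tyloxapol, with no albumin or Tween. Grow all strains in this, expecting lower densities than usual. Should they struggle, add 40 mg/L ferric ammonium citrate, as iron doesn't cause the inhibition, but keep the other two metals out.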